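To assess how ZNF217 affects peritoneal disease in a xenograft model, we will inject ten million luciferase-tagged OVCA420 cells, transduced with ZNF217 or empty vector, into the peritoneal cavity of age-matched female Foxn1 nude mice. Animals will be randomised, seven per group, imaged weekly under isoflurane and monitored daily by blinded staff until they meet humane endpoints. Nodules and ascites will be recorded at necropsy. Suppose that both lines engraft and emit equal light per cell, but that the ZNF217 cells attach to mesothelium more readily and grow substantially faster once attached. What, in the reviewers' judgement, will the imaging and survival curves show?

I start with what the light represents. With equal output per cell, it should follow viable tumour burden. Better attachment should retain more ZNF217 cells after injection, and faster growth should then widen that advantage each week.

I wonder whether the host could change this. Nude mice lack mature T cells but retain NK cells and macrophages, so another strain might give different engraftment or timing. To reverse the result here, however, the host would have to suppress ZNF217 cells selectively enough to cancel both advantages. Both lines engraft, both groups share the strain, and faster growth after attachment is already assumed. I see a limit on generalisation, with no reason to doubt this comparison.

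I also consider whether ascites and bulky, poorly perfused nodules could hide the difference by attenuating light or limiting luciferin and oxygen. They could flatten late readings, but should matter much less during the earlier weeks when the curves separate. Late group averages may also dip as the most affected mice reach their endpoints.

I therefore expect similar signals immediately after injection, possibly an early fall as unattached cells die, and then a higher, more steeply rising signal in the ZNF217 group. Those mice should reach humane endpoints sooner, shifting their survival curve to the left, probably with more extensive nodules and earlier ascites. Burden at necropsy may differ less, because each animal is collected at its own endpoint. This would show that ZNF217 accelerates peritoneal disease in this model, without separating the contributions of attachment and growth.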